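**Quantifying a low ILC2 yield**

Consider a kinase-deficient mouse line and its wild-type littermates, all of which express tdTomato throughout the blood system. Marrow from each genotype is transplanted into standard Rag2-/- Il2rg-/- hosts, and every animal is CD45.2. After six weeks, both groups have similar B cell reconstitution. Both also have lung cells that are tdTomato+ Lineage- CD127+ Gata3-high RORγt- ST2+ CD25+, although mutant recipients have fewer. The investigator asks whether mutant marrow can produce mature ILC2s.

These data can be read at face value: the mutant marrow produces phenotypically mature ILC2s.

A small population is doubtful when nothing distinguishes graft from recipient. Rag2-/- Il2rg-/- lungs sometimes contain native Lineage- CD127+ cells that lack ST2 and CD25 yet can pass a Gata3 gate. Reports of them are mixed, and an untransplanted lung will show whether a given colony has any. In the present design, however, every counted cell carries tdTomato, which the hosts do not possess. The shared CD45 allele is consequently irrelevant, and ST2 and CD25 already supply the evidence of maturity.

Proceed with the ordinary analysis. Exclude dead cells and doublets, and set the tdTomato threshold using the usual reporter-negative sample. For each mouse, multiply the fraction of live cells in the final gate by the total live cells recovered from the lung. Compare these numbers, together with frequencies, between genotypes, treating each recipient as one observation. Similar B cell reconstitution argues against poor engraftment as the reason for a lower yield. There is no need to subtract host background or genotype sorted cells.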